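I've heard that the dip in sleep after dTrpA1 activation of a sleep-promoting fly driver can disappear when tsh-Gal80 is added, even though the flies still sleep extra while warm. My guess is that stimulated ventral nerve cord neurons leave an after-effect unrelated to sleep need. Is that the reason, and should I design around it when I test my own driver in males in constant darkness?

Yes, design around it. With at least one driver in those conditions, the dip requires cells that tsh-Gal80 represses, while the spared cells suffice to induce sleep. Your explanation is likely but unconfirmed. Peripheral sensory neurons could be responsible, or Gal80 might mask real rebound by shortening or lightening induced sleep.

Run your driver with and without tsh-Gal80, including parental controls and a GFP suppression check. Compare baseline-corrected activation and recovery separately. If induction is comparable and the dip shrinks, write that tsh-Gal80-sensitive cells contribute, and leave out the homeostasis claim.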